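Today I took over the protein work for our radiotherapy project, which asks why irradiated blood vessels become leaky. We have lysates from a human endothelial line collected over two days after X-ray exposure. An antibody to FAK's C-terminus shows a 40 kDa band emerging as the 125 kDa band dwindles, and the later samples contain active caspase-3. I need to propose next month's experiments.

Before I hunt for a cut site, I need to know whether the lower band requires the upper one. X-rays damage DNA, and such damage can turn on FRNK, a separate product of the FAK gene that shares my antibody's epitope. If FAK were being degraded at the same time, I would see convincing "cleavage" without any conversion. Active caspase-3 cannot separate these possibilities, and I do not know whether this line induces FRNK.

My priority is therefore a knockout in an early FAK exon, well upstream of the internal promoter. Once I have verified the allele and the absence of FAK, I will irradiate it beside the parental line. Any 40 kDa band emerging in the knockout cannot have been cut from FAK.

While the clones grow, I will measure FRNK's unique first exon by RT-PCR and see whether the band survives confirmed caspase inhibition with QVD-OPh. If everything points to synthesis, I will treat FAK's disappearance as a second question. If the band needs both FAK and caspases, I will start mapping.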